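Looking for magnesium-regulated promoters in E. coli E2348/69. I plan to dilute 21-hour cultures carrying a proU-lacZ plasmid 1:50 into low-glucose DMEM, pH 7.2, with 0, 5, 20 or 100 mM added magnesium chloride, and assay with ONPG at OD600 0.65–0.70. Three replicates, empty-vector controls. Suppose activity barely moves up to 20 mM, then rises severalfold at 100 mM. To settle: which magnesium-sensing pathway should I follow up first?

I'll start with how much magnesium the cells already see. DMEM contains about 0.8 mM, so my zero-added condition is already magnesium-replete. PhoQ responds mainly between tens of micromolar and a few millimolar, and the magnesium riboswitches report cytoplasmic shortage. Those responses should be largely exhausted by 5 to 20 mM added salt. A promoter that stays flat across that range and then jumps at 100 mM fits them poorly.

What else rises over that last step? Each magnesium chloride supplies three ions, so my additions contribute roughly 15, 55 and 270 mOsm to a medium of about 320 mOsm. The first two are modest changes, but the last nearly doubles the osmolarity, much like adding 150 mM sodium chloride. The proU operon encodes an uptake system for glycine betaine and other osmoprotectants, and its promoter is strongly induced by just this sort of increase. Both the threshold and a severalfold rise fit. The empty vector won't separate these explanations, because it lacks the promoter that responds to osmolarity.

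I also wonder about carryover, since magnesium activates β-galactosidase. However, standard assay buffer already supplies about 1 mM, enough for near-full activity, so extra magnesium is unlikely to produce a severalfold jump. Pelleting the cells and resuspending them in assay buffer would remove that doubt.

I wouldn't follow up any magnesium-sensing pathway on this result, because it most likely shows ordinary osmotic induction of proU. I would first compare 100 mM magnesium chloride with about 150 mM sodium chloride and about 250 mM sucrose, matching them by measured osmolality and harvesting at the same density. I expect all three to induce. Only a clear excess with magnesium would justify looking for a specific sensor, and testing PhoPQ would then call for a defined medium spanning roughly 10 µM to 10 mM magnesium, with mgtA as a positive control.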